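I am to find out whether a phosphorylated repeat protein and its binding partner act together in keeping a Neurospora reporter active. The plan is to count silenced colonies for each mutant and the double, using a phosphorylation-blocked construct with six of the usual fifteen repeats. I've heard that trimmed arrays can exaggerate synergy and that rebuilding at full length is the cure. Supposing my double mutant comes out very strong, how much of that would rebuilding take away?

Each colony count reflects every change in the strain, and my double mutant would have three: blocked phosphorylation, the partner mutation and nine missing repeats. A normal-looking six-repeat control cannot show that the last is harmless in combination.

Rebuilding removes that third mutation completely. How much synergy goes with it is another matter. For fission yeast Spt5-T1A with tagged Prf1-R227A, silencing falls from about three quarters of colonies on the short array to roughly single-mutant levels at native length. That gives me a reason to check my proteins, but no correction factor for Neurospora.

So I need all fifteen repeats synthesized with the substitution and placed at the endogenous locus. At both lengths I'll compare the unsubstituted strain, both singles and the double, adding tagged wild-type partner controls if I use a tag. With negligible background and single frequencies a and b, independence predicts a + b − ab, and epistasis about max(a, b).

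I won't promise any particular reduction. I'll order the fifteen-repeat allele and base the pathway assignment on it.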